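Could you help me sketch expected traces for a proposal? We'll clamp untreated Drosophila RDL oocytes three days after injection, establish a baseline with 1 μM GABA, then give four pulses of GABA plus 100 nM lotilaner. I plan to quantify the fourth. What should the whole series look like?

You're describing a whole sequence while measuring only its end, by which time a brief effect can have disappeared. Vaccinated monkeys can likewise test negative for a challenge virus months after exposure, probably because an infection occurred and was suppressed or cleared.

Your fourth pulse is that late test. It will show inhibition and tempt you to draw a steady descent towards it, missing an initial rise.

For reasons still unknown, lotilaner potentiates on first contact under these conditions. Draw the first peak near 130% of control, sagging to slightly above control at 30 seconds, and the next three near 70%. The evidence is limited and cells vary considerably. Use 30-second pulses once a minute, quantify each separately against the last control, and include fipronil, which inhibits from the first pulse.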